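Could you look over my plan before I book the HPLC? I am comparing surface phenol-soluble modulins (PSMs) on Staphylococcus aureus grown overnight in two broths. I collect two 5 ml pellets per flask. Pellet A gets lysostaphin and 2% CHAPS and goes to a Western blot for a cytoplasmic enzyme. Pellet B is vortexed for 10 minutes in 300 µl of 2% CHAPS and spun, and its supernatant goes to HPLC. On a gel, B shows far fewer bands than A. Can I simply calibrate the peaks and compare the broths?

Yes, you can go ahead as planned. PSM recovery suffers when cells are lysed before extraction, possibly because released proteins or lipids take up the peptides and are then spun away. Your lysostaphin goes only into the pellet for the Western blot. The HPLC sample comes from whole cells, as its sparse gel lane supports, and CHAPS is an effective surface extractant. You have no lysis loss to correct.

Dry the supernatant from B, extract it with 1 ml of 40% acetonitrile and centrifuge. Dry 800 µl of that, take it up in 300 µl of water, clarify and inject 100 µl. Use a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid, holding 50% acetonitrile for about 32 minutes before an 18-minute ramp to 90%.

Convert the areas at 215 nm to masses with N-formylated standards, then divide by 1.33 ml, the culture volume each injection represents. Compare the broths on those surface values, noting their cell densities. Assay the spent media too if you want to know whether the distribution changes.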